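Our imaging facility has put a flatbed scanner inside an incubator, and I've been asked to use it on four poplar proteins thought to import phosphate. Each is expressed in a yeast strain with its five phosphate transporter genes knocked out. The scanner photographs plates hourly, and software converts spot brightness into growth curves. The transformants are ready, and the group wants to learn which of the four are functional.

Most people would scan plates with phosphate as the sole phosphorus source and trust the instrument to catch slow growers. But if a protein imports too little to keep cells dividing, its curve may stay flat however often I scan. I need a matching series with 1 mM glycerol-3-phosphate (G3P), which provides baseline growth that weak uptake can add to. No construct gets written off until I've seen both.

First I'll check that the promoters work on glucose. My medium will be phosphate-free yeast nitrogen base plus ammonium sulfate, dropout mix, 2% glucose and 1.5% agarose, at pH 5.8, with no galactose to induce a PHO84 rescue plasmid. Four KH₂PO₄ levels (0, 0.1, 1 and 10 mM, potassium matched with KCl), each with and without G3P, make eight plates. Heat can hydrolyze G3P, so it goes in through a sterile filter once the medium cools.

Starter cultures will grow under selection on 1 mM G3P until the OD₆₀₀ is 1. I'll wash them, leave them four hours without any phosphorus, dilute to 0.5, and lay down 5 µL spots in tenfold steps. Each plate also gets empty-vector mutant, empty-vector wild type and the mutant with an established transporter. Scanning runs at 28°C, for around three days on G3P and as long as six otherwise.

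The empty-vector curve will rise on G3P, so my readout is the gap above it within a plate, at the phosphate levels that resolve the controls best. Growth on phosphate alone is the firmest positive. A gap that needs both G3P and phosphate points to weak activity. If it's just as wide without phosphate, I can't credit transport.

Positives then go into liquid with 1 mM of each source, in at least biological triplicate. They should beat the vector both in growth over some 28 hours and in total phosphorus per dry mass, using washed cells harvested at an OD₆₀₀ of 1. Liquid may reorder them. Evidence for the supplement is slim and these readouts are indirect, so proof or kinetics will take radiolabeled phosphate.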